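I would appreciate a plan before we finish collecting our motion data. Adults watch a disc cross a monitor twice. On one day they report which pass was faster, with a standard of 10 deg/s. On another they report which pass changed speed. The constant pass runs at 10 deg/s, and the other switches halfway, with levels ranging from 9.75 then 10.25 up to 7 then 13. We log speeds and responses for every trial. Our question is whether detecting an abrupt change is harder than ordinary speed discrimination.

Your answer depends chiefly on how you score the changing pass. Measure how far its end speed lies from the standard. A pass going from 8 to 12 can be identified just by noticing that 12 is faster than 10, a Weber fraction of 0.20. Counting the entire step makes that 0.40, and dividing by the starting speed makes it 0.50, with no difference in the observer.

1. Recode the trials. Use d = end speed − 10 for change trials and Δ = test speed − 10 for ordinary trials, all in deg/s.

2. Fit each person's two accuracy curves. Take both thresholds at one level, such as 75% correct, and display d/10 next to Δ/10.

3. Give 2d in a second analysis labelled as the full step. A disadvantage found only there does not establish poorer sensitivity.

4. Set out the predictions, assuming independent Gaussian noise σ on every speed estimate. Ordinary discrimination gives d′ = Δ/(√2σ). Comparing end speeds gives d′ = d/(√2σ), so d/Δ is 1 at threshold. Comparing the changes within the passes uses four estimates and gives d′ = 2d/(2σ), so d/Δ is 0.71. As full steps, these would look 2 and 1.41 times worse.

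5. Calculate d/Δ per person and obtain a confidence interval, for example by bootstrapping observers. An interval wholly above 1 suggests a cost that scoring cannot explain. A wide interval containing 1 leaves the question open.

6. Interleave catch trials in the remaining ordinary sessions. Give both passes the same speed, but let one last longer and travel farther. Run a binomial test against 50%. Calling the longer pass faster suggests reliance on distance, and the reverse suggests reliance on duration.

7. Limit your claims about strategy. Existing evidence is modest, and equal thresholds would not prove that people compare start or end speeds. To examine perception of the switch itself, add a condition in which base speeds vary enough between passes to defeat those comparisons.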